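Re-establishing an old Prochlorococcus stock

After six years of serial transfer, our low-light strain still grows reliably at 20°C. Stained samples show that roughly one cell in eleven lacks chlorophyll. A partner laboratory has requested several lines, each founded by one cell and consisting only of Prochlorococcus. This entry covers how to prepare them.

Prochlorococcus often depends on neighboring bacteria, but their help is chemical and needs no contact. Liquid dilution loses that help, and pour plates probably let contaminants swim into colonies.

1. Seed 0.3% Pro99 agarose, supplemented with 1 mM fresh sulfite and 6 mM bicarbonate, with 100,000 Alteromonas/mL at 35°C. Antioxidants only partly replace living cells.
2. Cover the cooled gel with a 0.2 µm polyethersulfone membrane to keep the helpers out of your picks.
3. At once, add twelve 10 µL drops at 125 cells/mL. With λ = 1.25 cells per drop and r = 0.1 contaminants per cell, exp(−λr), or 88%, should start clean if cells disperse independently.
4. Dry every drop thoroughly in the sterile hood, because liquid allows contaminants to move and multiply.
5. Incubate sealed and upright in the usual dim light for four to six weeks. If only separate undiluted control spots grow, switch helpers, though some strains never succeed.
6. Tally colonies. About fifteen per membrane matches the input and supports single founders.
7. Screen picks by marine broth and SYBR staining, and again before shipping, because appearance cannot establish purity.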